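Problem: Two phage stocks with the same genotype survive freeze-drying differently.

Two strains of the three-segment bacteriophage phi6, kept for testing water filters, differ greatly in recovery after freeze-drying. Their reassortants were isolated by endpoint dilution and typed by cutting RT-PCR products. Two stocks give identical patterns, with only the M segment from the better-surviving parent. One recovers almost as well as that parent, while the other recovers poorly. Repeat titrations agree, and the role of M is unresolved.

Likely causes: Identical bands do not guarantee identical stocks. An endpoint culture may have several founders, leaving two versions of a segment. The second can be substantial and still go unseen if it amplifies poorly or gives weak fragments. Either stock may also carry mutations outside the restriction sites. Running the same digest again resolves neither issue.

Remedy: Give priority to steps 1 and 4.

1. Sequence L, M and S from the very lysates you dried, together with the parental lysates used in the cross. Check raw reads at the positions separating the parents. Both alleles recurring along a segment indicate mixture. Check all three, because two reassortants sharing a tube may differ in only one.

2. Blend the parents in known ratios and genotype the blends. Record the smallest minority detectable for each segment. Expect roughly 15–25% for Sanger sequencing.

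3. Work out how much hardy phage would account for the good recovery: f = (observed − low)/(high − low). High and low are the parents' surviving fractions, and observed is the stock's lower confidence bound. Do not enter logarithms. A stock that is one-fifth hardy falls only about 0.7 log10 short of the hardy parent. Rule out mixture only if f is well above your detection limit. If recovery was scored by regrowth or culture clearing, far rarer phage could be responsible.

4. Replate both stocks and purify several well-separated plaques from each. Genotype and freeze-dry each separately. Disagreement among siblings points to a mixed source.

5. Tabulate all departures from the parental sequences. Siblings share their founder's changes, so add isolates from separate crosses and the reciprocal combination. Even these can share a variant that was present in a parental lysate.

Resolution: Assign the trait to M when recovery consistently accompanies it in verified clones. Otherwise, record that mixture and extra mutations have not been excluded. How often phage stocks are affected is uncertain, and these checks will show whether yours are.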